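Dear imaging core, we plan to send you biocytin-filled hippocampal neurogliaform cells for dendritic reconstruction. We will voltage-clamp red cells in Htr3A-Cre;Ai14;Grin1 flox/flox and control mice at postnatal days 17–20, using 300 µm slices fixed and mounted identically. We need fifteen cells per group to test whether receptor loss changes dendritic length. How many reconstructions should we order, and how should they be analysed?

Shrinkage is the familiar concern with lengths, but identical processing should affect both groups alike.

Your numbers depend on whether the treatment took effect in every cell assigned to it. Where coverage is partial, a sample contains fewer treated cells than it seems to, and the remainder hide the effect. We see a related error in cortical tracing, where small injections miss the oldest neurons. These are then assigned to the wrong class by default, which can reverse conclusions about which class is born first.

Your default would be to call every red cell a knockout. That could halve the apparent change in length, and we couldn't sort the cells out after fixation.

With Htr3A-Cre, expect about 25% of labelled cells to lack synaptic NMDA current, 25% to have reduced NMDA/AMPA ratios, and 50% to exceed 1. Your older pups offer no advantage over days 6–11. The nearly complete loss obtained with Nkx2.1-Cre and the same allele doesn't carry over.

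Please measure the ratio while filling each cell: block GABA receptors, record AMPA current at −70 mV, then block AMPA receptors and record NMDA current at +50 mV. Use the matched controls' lower limit, around 1, as the cutoff. Provisionally order thirty mutant reconstructions and fifteen controls, adjusting after a pilot. We'll plot length against ratio and compare affected cells with escapers from the same slices.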